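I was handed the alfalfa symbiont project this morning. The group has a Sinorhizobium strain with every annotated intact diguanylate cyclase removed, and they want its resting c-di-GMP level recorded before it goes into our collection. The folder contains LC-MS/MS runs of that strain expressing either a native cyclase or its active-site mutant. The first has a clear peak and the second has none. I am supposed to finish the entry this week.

Which sample actually represents the resting strain? Neither does, because both make an added protein. Even without catalysis, a cyclase can lower a pool from around wild-type level to below detection. It might pair with surviving enzymes or encourage degradation, and a good expression blot would exclude neither. The evidence is narrow and other labs' experience is mixed, so I need to test this in our organism.

I'll grow the deletion strain with empty vector, active enzyme and mutant, alongside wild type with empty vector. All four get identical inducer and antibiotic and are harvested at the same growth phase. The empty-vector deletion value goes in the entry. Mutant minus empty vector tells me what the dead protein does. Until then, I'll write "undetermined."

If a peak appears, I'll inspect the cyclase pseudogenes, since a catalytic domain downstream of a premature stop may still be translated. I'd express candidates, delete the positives and compare each deletion with its immediate parent. If no peak appears, I'll record the detection limit and growth conditions.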